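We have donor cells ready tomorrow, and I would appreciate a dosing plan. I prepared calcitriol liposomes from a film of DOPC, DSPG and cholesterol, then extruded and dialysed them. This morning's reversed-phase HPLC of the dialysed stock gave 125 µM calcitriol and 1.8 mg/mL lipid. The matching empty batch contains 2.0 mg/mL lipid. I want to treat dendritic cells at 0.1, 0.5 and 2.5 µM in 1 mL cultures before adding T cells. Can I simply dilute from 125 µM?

Yes, a simple dilution is correct. Calcitriol doses go badly wrong when they are calculated from the amount put into a DSPC and cholesterol film, since those vesicles retain only about 2% after processing. Yours are based on DOPC, which loads well, and your figure was measured on the finished stock. It already includes any preparation losses and needs no retention correction.

1. Keep the stock at 4 °C and away from light overnight. Mix it gently before pipetting.

2. Calculate the volume as desired concentration × culture volume / stock concentration. For 2.5 µM in a final 1 mL, use 20 µL. That is only 2% of the culture volume.

3. Make a fresh tenfold dilution in medium, giving 12.5 µM. Use 40 µL of it for 0.5 µM and 8 µL for 0.1 µM. Bring all wells to the same final volume and buffer content.

4. Work out the accompanying lipid. From highest dose to lowest, the cells will receive 36, 7.2 and 1.44 µg per well.

5. Match these amounts with the empty batch. Use 18 µL undiluted for the top control, then 36 µL and 7.2 µL of a tenfold dilution for the other two.

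6. Include free calcitriol at the same three concentrations, along with its solvent control and untreated cells. Run the full set for every donor so that comparisons are paired.

7. After treatment, check viability and wash the dendritic cells before adding T cells. Compare each loaded condition with its empty control and with the corresponding dose of free drug.

Report the concentrations as calculated from today's assay. If you return to this batch after weeks in the refrigerator, assay it again then. For tomorrow, you have the measurements you need and can go ahead with the formulation as it is.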